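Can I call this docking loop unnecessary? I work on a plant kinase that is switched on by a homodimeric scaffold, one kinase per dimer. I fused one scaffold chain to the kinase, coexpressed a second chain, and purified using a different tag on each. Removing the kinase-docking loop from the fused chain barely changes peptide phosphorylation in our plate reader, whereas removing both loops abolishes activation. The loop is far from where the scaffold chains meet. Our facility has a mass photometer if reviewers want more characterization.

Calling it unnecessary now could mean dismissing the very loop that does the work. Its grip on the kinase may hold the whole assembly together, however far it lies from the dimer interface. Without it, the unfused chain can leave after purification and pair into wild-type scaffolds, which may activate the kinase in trans. Your two tags only certify what was together on the resin.

Make the reciprocal deletion, then incubate all four constructs in reaction buffer at the temperature and concentration of your assay, for its full duration. Measure each by mass photometry, looking for free scaffold dimer and assemblies near twice the expected mass. If the species are too small, or you would have to dilute them, use size exclusion with multiangle light scattering.

Your result shows dispensability only if that particular mutant remains one species of the correct mass. Otherwise, report its rate as that of a mixture and rely on the constructs that hold together. Finding free scaffold does not prove rescue, so titrate some into the double deletion and see whether phosphorylation recovers.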